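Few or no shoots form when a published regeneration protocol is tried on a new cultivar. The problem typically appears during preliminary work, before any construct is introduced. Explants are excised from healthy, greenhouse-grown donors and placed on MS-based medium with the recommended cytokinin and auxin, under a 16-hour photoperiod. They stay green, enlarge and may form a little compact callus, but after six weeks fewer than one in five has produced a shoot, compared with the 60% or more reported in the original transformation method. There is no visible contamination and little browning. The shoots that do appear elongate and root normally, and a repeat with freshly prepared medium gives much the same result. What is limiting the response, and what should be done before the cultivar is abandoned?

The likeliest limit is the cultivar's response to the published hormone balance. Regeneration depends strongly on genotype, and green explants that swell without forming buds are usually receiving too weak a shoot induction signal. Normal rooting and the same result on fresh medium argue against a preparation error or poor culture conditions.

Start by testing the cytokinin at one, two and four times the published concentration, with the auxin at its original level and at one fifth. Include a different cytokinin, such as zeatin at 1 to 2 mg/L or thidiazuron at 0.1 to 0.5 mg/L. Limit thidiazuron to two or three weeks, since longer exposure stunts shoots. Use about 30 explants per treatment across at least three plates, and include the original cultivar if available. If that also performs badly, look at the donors and local conditions first.

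The next suspect is the explant, because tissue from healthy greenhouse plants can still be too mature. Compare it with cotyledons, hypocotyls or the youngest leaves of sterile seedlings, keeping the petiole or basal region, which often responds best. Improvement on the unchanged medium points to tissue age or type.

Check also whether your trial skipped the method's wounding and inoculation steps. Wounding often stimulates shoots, and in immature camelina embryos, inoculating after pricking can raise the yield further, so an uninoculated trial is not always the best case. This may not hold for your material, so compare wounded explants with and without Agrobacterium, giving both timentin and no selection.

Ethylene or light may also be holding back induction. Add one treatment with vented tape and 2 to 5 mg/L silver nitrate, and another with the first 7 to 14 days in darkness. Run these alongside the other comparisons and look for buds under a dissecting microscope at three to four weeks. At six weeks, score explants with usable shoots, then combine the best treatments in a second round that includes Agrobacterium and selection, as together they usually reduce the response.

There is no need to match the published 60%, since 30% is often workable with more explants. If two rounds bring no improvement, try a morphogenic regulator such as GRF4-GIF1 or GRF5, or transform a responsive cultivar and backcross. Abandon the cultivar only if its value does not justify that extra time.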